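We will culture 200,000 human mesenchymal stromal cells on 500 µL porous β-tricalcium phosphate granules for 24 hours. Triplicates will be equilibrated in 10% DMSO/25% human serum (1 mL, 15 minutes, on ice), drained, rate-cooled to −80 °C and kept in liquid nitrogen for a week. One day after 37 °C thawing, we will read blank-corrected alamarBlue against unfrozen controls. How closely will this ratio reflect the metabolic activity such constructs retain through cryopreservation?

AlamarBlue measures the reduction of resazurin to fluorescent resorufin by living cells. Within its linear range, the blank-corrected signal reflects the number of cells multiplied by their average reducing activity. Porous granules slow dye exchange and retain some product, but frozen and unfrozen constructs share the same scaffold, so these effects largely cancel in a ratio.

DMSO protects cells from within and through the solution immediately around them. Could draining leave them unprotected and make recovery look too low? It would have to remove that solution or let the cells dry out. Fifteen minutes gives DMSO time to reach and enter cells on small granules, even on ice, and capillary forces keep the pores and surfaces wet afterwards. Removing the bulk liquid leaves the DMSO concentration in that film unchanged, and little evaporates in a closed vial. Draining is also part of the procedure being evaluated, so any injury it did cause would be a real loss that the ratio ought to include.

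Reading one day after thawing is a sensible choice. Much of the delayed death caused by freezing has occurred by then, while surviving stromal cells, which typically take more than a day to double, have had little opportunity to replace the losses.

The ratio should therefore be a good estimate of the metabolic activity these constructs retain one day after thawing, given controls with the same total culture time and dye incubation. Triplicates will show substantial losses, although they are unlikely to resolve differences of a few percentage points. A ratio of 0.7, for example, can be reported with its spread as about 70% of unfrozen activity retained per construct.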